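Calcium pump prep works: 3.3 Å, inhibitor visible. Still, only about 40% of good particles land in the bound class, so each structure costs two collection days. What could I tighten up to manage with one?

My best bet is that the pump sees less inhibitor than you think, because micelles and lipid soak up hydrophobic compounds. Include it in the SEC buffer, keep detergent low, and top up after concentrating to two or three times the pump concentration, typically 100 to 200 µM if soluble. Keep DMSO at or below 1%, incubate for 30 to 60 minutes, and spin before freezing.

Next, check what the other 60% are. The same conformation with an empty pocket points to dosing, whereas a different conformation suggests your buffer opposes binding. For an E2 binder such as thapsigargin, omit calcium and use 1 to 2 mM EGTA. Beryllium or aluminium fluoride with magnesium can lock a compatible state, provided that is the state you want.

Classification may also be discarding bound particles. Refine the remainder separately, and if inhibitor appears, try focused classification without alignment around the pocket. Particles differing only in their cytoplasmic domains can be pooled for local refinement of the membrane region.

Before booking, compare doses and buffers by nanoDSF, and reprocess just your first day's movies. Half the data may cost only 0.2 to 0.3 Å, which could already be enough. Reaching 80% bound would match your current particle count in one day, and faster collection with beam image shift could cover a shortfall.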